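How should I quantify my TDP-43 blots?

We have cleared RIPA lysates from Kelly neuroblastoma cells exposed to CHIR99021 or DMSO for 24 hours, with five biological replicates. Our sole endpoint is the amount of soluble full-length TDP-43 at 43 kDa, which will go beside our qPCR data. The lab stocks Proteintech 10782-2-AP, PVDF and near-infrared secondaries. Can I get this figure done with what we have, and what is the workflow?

**Best answer:** Yes, go ahead with the antibody you have.

Antibody choice becomes a concern when you need the scarce endogenous 35 kDa fragment. Your polyclonal can miss that band and so hide a large decrease, which makes Abcam ab57105 the better starting point for that job. Labs disagree on this, so anyone measuring the fragment should compare the two on their own cells. Your endpoint is the 43 kDa band, which either antibody detects well.

1. Load equal amounts of protein on a 4–12% gel, keeping each treated sample beside its DMSO partner. Wet-transfer to PVDF.
2. Block, then apply 10782-2-AP overnight at 4°C, with 1:1,000 as a starting dilution. It is a rabbit antibody, so choose your near-infrared anti-rabbit secondary.
3. Scan so that both the 43 kDa band and the loading control are unsaturated. You have no need for an overexposed image.
4. Make sure the DMSO band sits well above background. A short dilution series of lysate will tell you whether signal is proportional to loading.
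5. Draw consistent boxes on the raw image, subtract local background, and divide the 43 kDa signal by the loading control in that lane.
6. Divide each treated ratio by its matched DMSO ratio. Show all five fold changes with a confidence interval, treating each independent culture as one observation.
7. If you have cells to spare, include a TDP-43 knockdown lane to confirm the band's identity.

Label the figure as soluble full-length TDP-43, because clearing the lysate removes insoluble material. A steady band would be a plausible outcome with this treatment and would give you no reason to switch antibodies.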